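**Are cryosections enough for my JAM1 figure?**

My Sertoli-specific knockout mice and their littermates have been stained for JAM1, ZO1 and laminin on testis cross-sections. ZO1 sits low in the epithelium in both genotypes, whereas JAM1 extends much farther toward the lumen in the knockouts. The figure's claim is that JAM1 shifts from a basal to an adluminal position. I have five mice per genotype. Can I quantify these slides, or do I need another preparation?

**Best answer:** Go ahead with those slides. Sections cause trouble when someone uses basal staining to argue that the junctional network is continuous. The knife crosses that network edge-on, which hides breaks, so continuity has to be judged from surface views of whole tubules. Your claim concerns position between the basement membrane and the lumen, and a cross-section displays that axis directly.

Choose round, stage-matched profiles and image them with identical settings. With genotypes hidden, draw several radial lines per tubule from the laminin signal to the luminal edge. Express distance as a fraction of epithelial height, then calculate the share of background-subtracted JAM1 signal lying luminal to the ZO1 band. Average within each mouse and compare the five values per genotype. Note any germ cell loss, since a thinner or collapsed epithelium can change the distribution.

In the legend, describe ZO1 as remaining basal and give the JAM1 shift you measure. Both are statements about location, so no additional preparation is needed.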